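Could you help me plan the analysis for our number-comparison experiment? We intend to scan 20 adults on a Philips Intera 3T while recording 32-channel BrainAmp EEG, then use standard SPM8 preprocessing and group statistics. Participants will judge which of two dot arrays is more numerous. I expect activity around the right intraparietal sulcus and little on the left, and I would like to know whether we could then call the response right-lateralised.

First establish that the left sulcus gets tested at all. Practical experience with your equipment is that left parietal cortex can look so dark that SPM treats it as non-brain, which could produce exactly the picture you expect. The default mask retains voxels only if they exceed 80% of the global mean in every volume. The group analysis retains only those present in all 20 adults, and a more lenient p-value cannot recover the others.

Begin by displaying the group mask and every first-level mask over the anatomy. Work out what percentage of each intraparietal region is included, then examine each mean functional image for dark areas corresponding to the gaps. If coverage and intensity are intact, proceed normally.

If usable cortex has been left out, rescaling is a reasonable repair, though it is not proven superior to changing the mask. Work with the spatially normalised, smoothed data.

1. Obtain each adult's smoothed mean functional image, M.
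2. Average the 20 images to form G.
3. Make a voxelwise correction map, C = G / M, protecting against values of M near zero.
4. Multiply each of that adult's smoothed volumes by C.
5. Rerun the first-level and group models, and verify that the masks now include both regions.

A patch that is dark in everybody is also dark in G and will persist. For that, try lowering the intensity threshold and supplying an explicit brain mask, which may let in noisy voxels.

Because rescaling amplifies signal and noise alike, compare left and right temporal signal-to-noise ratio before testing lateralisation. Also regress the activation estimates on regional attenuation, 1 − M / G. An association points towards residual artefact, whereas finding none in a sample this small offers limited comfort.

Test the hemispheres directly against each other once both are covered with usable signal. If the left has none, report it as not assessable and make no lateralisation claim.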